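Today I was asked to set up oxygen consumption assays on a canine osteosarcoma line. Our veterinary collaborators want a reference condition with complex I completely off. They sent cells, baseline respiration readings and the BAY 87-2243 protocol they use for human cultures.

I cannot assume their dose carries over. This drug's requirement can differ roughly twentyfold between human and mouse lines, against about twofold for EVP 4593, and that sparse evidence says nothing about dogs. I will titrate into the tens of micromolar, solubility permitting, and take the lowest concentration that brings FCCP-stimulated respiration down to the rotenone/antimycin floor. Basal readings could hide surviving capacity. However large the dose looks, I will judge its specificity by whether isogenic complex I knockouts, given pyruvate and uridine, grow as well as with vehicle over 72 hours.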